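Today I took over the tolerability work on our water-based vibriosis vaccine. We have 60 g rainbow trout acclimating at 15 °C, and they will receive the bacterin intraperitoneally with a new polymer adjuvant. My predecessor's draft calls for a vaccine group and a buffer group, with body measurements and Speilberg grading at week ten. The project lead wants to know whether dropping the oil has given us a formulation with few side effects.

These grades come from someone opening a fish and judging mostly how firmly its organs are stuck together. The scale was built for salmon, and pigment appears only at grades 5–6. A trout with spotted fat and free organs would pass, and even unadjuvanted bacterin can produce that picture.

My main change is therefore to add two independent grades, one for pigment and one for adhesions: 0 for none, 1 for single, 2 for moderate and 3 for extensive.

I also need three more groups. Uninjected fish will reveal what the buffer injection does, antigen alone will isolate the adjuvant's contribution, and an oil vaccine will provide a benchmark. I'll add a week-three sampling, since swelling and bacterin pigment may recede by week ten while oil pigment increases.

At the bench, I'll record distension first, cut along the belly without crossing the injection site, and log fluid and leftover vaccine separately. Then I'll grade, searching the fat beneath the site. I'll check K = 100 × weight (g) / fork length (cm)³ against those notes, because a fluid-filled fish can seem well fed.

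From every fish, I'll fix the site with its fat, anterior kidney, spleen, liver and heart. Hematoxylin and eosin will show inflammation and necrosis, and martius scarlet blue will show fibrin in red. Fibrin inside vessels would suggest thrombosis without proving that we caused it. Unvaccinated trout also have fibrin, melanomacrophages, Mott cells and liver vacuoles, so I'll compare timing, location and frequency with matched controls.

Each score gets Kruskal–Wallis and Dunn's tests within each sampling, and each finding gets an affected/examined count.

The evidence behind these expectations is sparse, so I'll code the fish and score them blind. I still won't know whether small spots matter to their welfare.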